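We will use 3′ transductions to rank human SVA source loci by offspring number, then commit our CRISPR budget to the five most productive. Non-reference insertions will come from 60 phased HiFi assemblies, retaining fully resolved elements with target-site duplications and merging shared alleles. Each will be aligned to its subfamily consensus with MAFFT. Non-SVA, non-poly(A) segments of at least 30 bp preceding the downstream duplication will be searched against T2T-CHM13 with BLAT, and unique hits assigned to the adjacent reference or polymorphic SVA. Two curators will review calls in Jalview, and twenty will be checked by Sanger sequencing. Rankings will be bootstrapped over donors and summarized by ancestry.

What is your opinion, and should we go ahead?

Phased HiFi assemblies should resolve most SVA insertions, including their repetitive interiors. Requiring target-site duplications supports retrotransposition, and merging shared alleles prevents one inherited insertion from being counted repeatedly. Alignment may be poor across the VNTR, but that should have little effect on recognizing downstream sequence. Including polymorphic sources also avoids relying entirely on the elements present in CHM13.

The remaining question is what a highly productive source would look like to this pipeline. It has probably left tagged offspring in the reference as well as in these donors. Its flank would then occur at several CHM13 loci, and each new offspring carrying it could be rejected for mapping more than once. A quieter source with a single-copy flank would keep its counts and could outrank it.

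Tag length also depends on where transcripts end at each locus. A source that adds only a few bases, perhaps just its own target-site duplication, would lose those offspring at the 30 bp floor. The size of these losses is unknown here, but they fall on whole families, and checking accepted calls cannot reveal them.

The ranking should wait for revised calls. Examine every strong hit for longer tags, treating those followed by poly(A) or bracketed with an SVA by one duplication as probable transduced siblings, and assign the family to the remaining origin. For shorter tags, remove the floor and align the insertion to candidate parents together with their flanks, accepting matches that begin immediately after the parent's tail and exceed what unrelated flanks give by chance. Commit the budget after comparing rankings with and without those short calls.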